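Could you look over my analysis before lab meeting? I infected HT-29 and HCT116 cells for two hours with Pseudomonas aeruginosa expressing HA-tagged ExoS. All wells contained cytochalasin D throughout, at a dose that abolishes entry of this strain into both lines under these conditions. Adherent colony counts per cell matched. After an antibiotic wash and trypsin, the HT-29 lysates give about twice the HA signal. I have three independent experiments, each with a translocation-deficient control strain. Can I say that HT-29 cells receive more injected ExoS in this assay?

Yes, provided the routine blot controls hold.

This sort of comparison goes wrong when one line engulfs more bacteria than the other. Effector held in or released by those bacteria is sheltered from trypsin, so it can pass for surface injection even when adhesion matches. That possibility normally calls for separate counts of bacteria inside and outside the cells. Your infections, however, ran in a dose of cytochalasin D that prevents entry into either line. There is no internal population to contribute, so you can analyze the blots you already have.

1. Look first at the translocation-deficient lanes. They should show little or no HA signal in either line, which tells you that your washing and digestion removed effector left outside.
2. Check your records of cell recovery and viability. Heavy loss or leakage in one line would distort the amount measured per cell.
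3. Choose an unsaturated exposure with both lines on the same membrane. If you are unsure of linearity, run twofold dilutions of the strongest lysate.
4. Subtract local background, express each band per cell equivalent loaded, and subtract the corresponding value for the control strain. Use a total protein stain to spot loading or transfer faults.
5. Calculate the HT-29 to HCT116 ratio for each experiment. Since adhesion matched, it needs no adjustment for bacterial numbers.
6. Show all three ratios with their geometric mean, and calculate a confidence interval on the log scale.

If the difference holds, tell the group that HT-29 cells received about twice as much injected ExoS at equal adhesion. Put the cytochalasin treatment in the legend, as it is one of the conditions under which your result applies. You do not need an additional microscopy experiment to make that claim.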